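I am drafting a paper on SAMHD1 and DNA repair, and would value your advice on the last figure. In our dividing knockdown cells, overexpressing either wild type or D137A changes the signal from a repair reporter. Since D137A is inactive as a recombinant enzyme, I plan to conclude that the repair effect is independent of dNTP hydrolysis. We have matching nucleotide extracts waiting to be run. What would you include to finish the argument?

Repeat the reporter experiment with the catalytic mutant D207N at matched expression before making that claim. D137A is an allosteric mutant, and in overexpressing cells it can pull dNTPs partway from empty-vector toward wild-type levels. That remaining depletion might explain your repair signal. Not every lab sees the same behavior, so run your extracts and compare both mutants with empty vector and wild type. If D207N leaves pools at vector levels and still changes repair, you have much better grounds for calling the effect independent of hydrolysis.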